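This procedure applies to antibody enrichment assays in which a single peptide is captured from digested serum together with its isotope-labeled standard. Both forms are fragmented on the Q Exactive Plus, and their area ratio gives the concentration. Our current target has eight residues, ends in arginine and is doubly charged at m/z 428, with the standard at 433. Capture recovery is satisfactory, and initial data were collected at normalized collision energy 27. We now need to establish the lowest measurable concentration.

A quantification limit determined straight away would probably understate the assay's sensitivity, even with correct ratios, because both forms lose fragments alike. The default amounts to a direct collision energy (CE) near 21, roughly double the 10 to 12 that these easily cleaved peptides tend to favor.

1. Set both forms to direct CE 10, the lowest available. Trimming the default slightly would not reach the useful region.
2. Add 2 per run until areas plainly decrease, keeping the pair at equal energy so that their ratio stays meaningful.
3. Chart about ten leading fragments and their sum. If 10 is highest, report a maximum at the instrument limit, as there need be no peak within range.
4. Choose a clean quantifier in enriched serum and use its best CE, preserving measurable qualifiers. Interference can survive capture.
5. Verify against normalized energy 27 in triplicate before determining the limit. The guidance comes from limited data on one instrument, and exceptions occur.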